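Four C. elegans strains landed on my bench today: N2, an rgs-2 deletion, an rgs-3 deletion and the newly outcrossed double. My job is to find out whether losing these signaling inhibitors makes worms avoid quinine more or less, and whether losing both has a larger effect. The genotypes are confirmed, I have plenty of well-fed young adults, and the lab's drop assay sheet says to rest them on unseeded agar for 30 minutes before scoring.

The natural first move is to follow the sheet and give everyone the same rest. That looks fair, but these strains change on different schedules. The singles respond poorly soon after leaving food and become hypersensitive by about 30 minutes. The double needs about 45 minutes to match their response to dilute quinine and about 60 to avoid strong quinine normally. Following the sheet, I could call it insensitive just before it turns hypersensitive. So I will vary the wait.

1. I will test all four strains at 10, 30, 45 and 60 minutes off food. N2 belongs at every point because its own avoidance falls with deprivation. Each point gets separate worms, with transfers staggered to keep scoring windows short.
2. At each time I will use buffer, 1 mM quinine to detect hypersensitivity and 10 mM to detect failure. The drop goes ahead of a forward-moving worm, and a reversal within four seconds of contact counts.
3. I will score at least 40 worms per condition across three days. That only pins differences down to about 20 percentage points, so subtle effects will need more.
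4. For each dose and time, I will calculate the mutant fraction responding minus the N2 fraction.
5. I will plot those differences against time, test the genotype-by-time interaction and extend the series if anything is still rising. Only whole curves will go into my judgment of additivity or suppression.
6. I will pick routine testing times from the plots, confirm them on fresh worms and report every phenotype with its dose and time.

Recovery at 10 mM together with hypersensitivity at 1 mM would fit excess signaling in the ASH neurons, which calcium imaging could test. Deprivation may take longer to dampen that excess when two inhibitors are gone, but this explanation has not been tested directly, and the timings are only starting points.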